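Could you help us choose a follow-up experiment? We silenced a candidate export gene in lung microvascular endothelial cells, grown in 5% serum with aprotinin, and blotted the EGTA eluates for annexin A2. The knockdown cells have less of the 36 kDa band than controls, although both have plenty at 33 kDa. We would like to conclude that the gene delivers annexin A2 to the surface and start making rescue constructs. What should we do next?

A quick reading would report reduced export when your knockdown may simply have more of its surface protein clipped. Aprotinin does not exclude that. It blocks plasmin, but a chymotrypsin-like activity that probably comes with serum can produce most of the 33 kDa form. Chymostatin alone would also fall short, because plasmin leaves a similarly sized piece.

Before cloning, strip both cultures with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Let them recover for up to 24 hours with α2-antiplasmin (0.66 µM) and freshly added chymostatin (30 µM) present together throughout. Include no-inhibitor and one-inhibitor controls, since this approach has only qualitative support from one line. Blot the eluates with a C-terminal antibody and confirm that signal below 36 kDa is very faint.

Also blot released membranes, clearing the medium at 2,000×g for 5 minutes and pelleting at 17,000×g for 30 minutes, because these inhibitors can increase shedding. If the deficit persists with cleavage suppressed and is not explained by release or lower cellular annexin A2, proceed to the rescue.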